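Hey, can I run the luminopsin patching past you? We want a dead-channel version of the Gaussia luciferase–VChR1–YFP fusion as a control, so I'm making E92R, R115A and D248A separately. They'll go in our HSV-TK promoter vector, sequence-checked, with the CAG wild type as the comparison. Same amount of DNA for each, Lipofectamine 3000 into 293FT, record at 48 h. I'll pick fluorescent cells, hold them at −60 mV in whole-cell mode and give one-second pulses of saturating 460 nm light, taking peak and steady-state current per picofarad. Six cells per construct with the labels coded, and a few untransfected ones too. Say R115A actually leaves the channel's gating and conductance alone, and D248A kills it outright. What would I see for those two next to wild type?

Your peak and steady-state currents both depend on how many channels reach the membrane, as well as on how well each one works. Dividing by capacitance corrects for cell size, and saturating light evens out activation, but neither corrects for channel number.

The mutations could themselves reduce folding or surface delivery. That is possible for charged residues in an opsin, though nothing here suggests a large effect for R115A. The more predictable difference is that your mutants use HSV-TK while the wild type uses CAG. HSV-TK is a weak promoter and CAG is very strong in 293 cells, so equal DNA could give roughly ten times less protein, or worse. Even a severalfold gap would make a normal channel look impaired.

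Picking fluorescent cells won't cancel that. It may narrow the gap by favouring the brightest mutant cells, but visibly fluorescent cells still span a wide expression range. VChR1 also tends to give modest currents and reach the membrane poorly, so weak expression could push a working channel close to your noise floor.

I'd expect clear inward photocurrents from wild type, essentially nothing from D248A, and much smaller currents from R115A, roughly a tenth of wild type or less and possibly indistinguishable from untransfected cells. Both mutants will probably look dim. If R115A is measurable, its kinetics and steady-state-to-peak ratio should be normal, but on amplitude you could easily mistake it for a dead channel. The flat D248A trace wouldn't establish that it is dead either.

Put all three mutations into the same CAG backbone as the wild type, then patch cells with comparable membrane YFP, recording the intensity at fixed settings. Provided trafficking is similar, R115A should then match wild type while D248A stays flat. Check that D248A also gives comparable luminescence with coelenterazine before adopting it as your control.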